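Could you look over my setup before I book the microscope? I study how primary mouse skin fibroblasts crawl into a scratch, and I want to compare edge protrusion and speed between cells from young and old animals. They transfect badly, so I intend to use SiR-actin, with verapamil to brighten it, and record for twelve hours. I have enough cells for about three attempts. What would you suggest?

A quick run could credit ageing with edge movements that the stain produced. SiR-actin stabilises filaments, and HeLa cells can develop aggregates and blebs after six hours at only 100 nM, or bleb within an hour alongside verapamil. Use the weaker-binding SiR-XActin instead. Add 0.5–1 µM two hours ahead, skip verapamil, and do not wash. Include it in the medium you replace after scratching. Sensitivity varies with cell type and your fibroblasts may differ, so first compare stained and solvent-only cells in transmitted light for fourteen hours.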